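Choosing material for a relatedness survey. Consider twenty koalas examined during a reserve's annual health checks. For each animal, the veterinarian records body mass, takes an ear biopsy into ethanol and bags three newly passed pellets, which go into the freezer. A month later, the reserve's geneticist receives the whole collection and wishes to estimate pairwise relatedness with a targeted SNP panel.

When pellets must supply the host DNA, freezing and later shaving them can lose most loci, so their surface cells are best shaken into lysis buffer at collection. Here, however, every animal has a biopsy, which supplies abundant host DNA regardless of how the pellets were stored. Proceed with ordinary tissue extraction. Remove the ethanol, digest a piece of each biopsy with proteinase K, purify the DNA and run the panel. Check call rates and replicate agreement, then estimate relatedness. No new collection is needed.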